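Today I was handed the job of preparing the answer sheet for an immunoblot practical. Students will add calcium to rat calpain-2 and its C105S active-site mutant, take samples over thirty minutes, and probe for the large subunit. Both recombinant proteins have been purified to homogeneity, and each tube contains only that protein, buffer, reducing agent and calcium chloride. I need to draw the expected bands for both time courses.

Could the mutant be cut anyway? That happens when other proteases are present, as when a splice variant is expressed in cells, because the mutation removes only the enzyme's own activity. These tubes contain no other protease, and calcium-triggered autolysis of purified calpain-2 is well established. The ordinary prediction is therefore right. I will draw equal bands near 80 kDa at time zero, then show the wild-type band fading as fragments appear, while the mutant band stays essentially unchanged throughout.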